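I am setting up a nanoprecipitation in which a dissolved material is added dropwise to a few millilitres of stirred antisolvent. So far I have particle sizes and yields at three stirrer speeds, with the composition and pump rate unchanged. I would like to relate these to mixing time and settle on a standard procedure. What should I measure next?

Run each of your three speeds at three feed heights, measured from the liquid surface and fixed with a clamp. Surface level, 1.75 cm and 3.5 cm make a reasonable set. A speed series alone misses what may be the stronger control: a fall of a few centimetres can divide mixing time by roughly five to eight, against three to five for twice the rpm. Slow stirring can erase that advantage, so neither setting can be optimised separately.

To obtain times, neutralise acidified methyl red and thymol blue with a single drop of equivalent base. Take at least four backlit recordings per condition at 240 frames per second, through a flat-walled water bath. Track the spatial standard deviation of normalised green intensity in one region until it has covered 95% of the way to its final level. Leave settings unranked where scatter swamps their difference.

Finally, check size, polydispersity and yield with real feed, because quicker mixing can cost product and indicator results may not transfer. For shear-sensitive proteins, keep 32Q/(πd³) constant, where Q is flow rate and d is needle bore.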